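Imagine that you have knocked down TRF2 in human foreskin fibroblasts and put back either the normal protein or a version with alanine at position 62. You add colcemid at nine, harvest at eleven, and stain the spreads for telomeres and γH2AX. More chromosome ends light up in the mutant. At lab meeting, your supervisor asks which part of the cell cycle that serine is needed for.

You'll want to say interphase, because mitotic deprotection takes around four hours and you allowed only two. But you've mutated a protein that sets that clock, and one substitution seems enough to make it run fast. Every extra focus could have formed that morning in mitosis.

So go and count untreated interphase nuclei, mutant against wild-type rescue, and make sure that knockdown alone scores high. If the mutant is raised too, its foci may be inherited. If it's normal, you have evidence of accelerated mitotic deprotection. Fixed cells only imply timing, so check late G2 if that matters.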